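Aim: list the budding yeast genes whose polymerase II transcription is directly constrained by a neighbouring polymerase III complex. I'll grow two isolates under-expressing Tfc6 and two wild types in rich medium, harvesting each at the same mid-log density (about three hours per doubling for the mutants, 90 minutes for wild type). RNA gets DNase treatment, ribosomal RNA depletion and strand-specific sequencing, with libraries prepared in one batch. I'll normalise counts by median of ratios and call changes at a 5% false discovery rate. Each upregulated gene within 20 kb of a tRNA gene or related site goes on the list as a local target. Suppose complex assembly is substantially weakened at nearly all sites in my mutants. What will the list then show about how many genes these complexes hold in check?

Your list depends on upregulation near a site being evidence of a local effect, so it matters what else raises expression in these mutants. They grow at half the wild-type rate, and weakening TFIIIC at nearly all sites is likely to disturb tRNA supply and translation. Slow growth in yeast brings a broad stress-related expression programme, and impaired tRNA supply can also induce Gcn4 and its amino acid biosynthesis targets. These responses can raise hundreds of genes wherever they lie. Harvesting at the same density does not match growth rate, and the false discovery rate offers no protection, because the changes are real.

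The distance filter will remove few of them. About 275 tRNA genes, each with a 40 kb window, give 11 Mb of windows in a 12 Mb genome. Allowing for overlap, roughly 60% of genes qualify by chance. If 400 genes rose for purely indirect reasons, about 240 would enter your list even with no local effects at all. By contrast, a bound polymerase III complex mostly affects its immediate neighbours, typically within a few hundred bases to a kilobase.

Some entries could also mislead in another way. Losing the complex can permit upstream initiation or readthrough, which adds reads over a gene without increasing its normal mRNA. That is a true local effect on transcription, but it may even reduce protein output.

The list will therefore probably be dominated by indirect responses and greatly overstate how many genes these complexes hold in check. It will not give you that number. Restrict candidates to immediate neighbours, test whether upregulation is enriched near sites relative to randomly placed ones, and inspect the stranded coverage for transcripts emerging at or crossing each site. A comparably slow strain with intact complexes will help identify growth effects. To establish a direct target, mutate the B box of the single neighbouring site in an otherwise wild-type strain and see whether the gene responds.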